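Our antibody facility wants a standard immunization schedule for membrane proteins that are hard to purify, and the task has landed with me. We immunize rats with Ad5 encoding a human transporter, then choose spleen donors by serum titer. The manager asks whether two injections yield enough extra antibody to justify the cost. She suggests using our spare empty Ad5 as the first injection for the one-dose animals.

Those animals would already be immune to the carrier. In mice, that usually lowers or prevents antibody and CD8 responses to the encoded protein, flattering the two-injection schedule. Occasionally antibodies climb instead, as with fiber-displayed epitopes or the unexplained Friend virus case. Published experience is mixed, and rats need their own check.

I'll give vaccine, buffer or empty vector first, then vaccinate everyone. The cost decision will rest on vaccine-first minus buffer-first mean log titers. Empty-first minus buffer-first will show what the carrier does. Any later claim about T cells or protection needs that subtraction done afresh.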